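Reading quickly, I would take a healthy-looking cell layer to mean that a Newcastle disease vaccine vector hadn't infected it. In fact some cell lines become infected with barely any visible change. Counting damaged wells then gives too low a figure for the vector.

My other reading concerned a fluorescent recombination reporter within a fly gene. Some neurons receive everything needed to switch it on and remain dark, possibly because they silence the surrounding gene. Counting bright cells could underestimate recombination. Each tally includes only the cases that also manage a second thing.

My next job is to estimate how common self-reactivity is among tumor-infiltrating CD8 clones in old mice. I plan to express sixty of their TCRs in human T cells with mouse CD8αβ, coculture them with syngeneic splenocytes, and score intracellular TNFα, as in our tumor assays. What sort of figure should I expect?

This is another frequency built from a secondary response, and cases that stop short of that response will be entered as negatives. Recognition corresponds to infection or recombination, and TNFα to damage or fluorescence. The resemblance is only in the logic, since my likely obstacle is sparse antigen on normal cells. I should expect a lower bound, which could make self-reactivity seem rarer than it is. The evidence covers too few TCRs to supply a correction factor.

The particular fact I need is that splenocytes can provoke clear CD107a degranulation with TNFα barely above background, however well TNFα works against tumor. I'll make CD107a the primary measure on all sixty. Its antibody goes in at time zero, because surface exposure is brief, followed by brefeldin A and monensin at one hour and staining at five. I'll give each marker its own background, confirm weak positives with MHC class I blockade, and count every TCR positive by either marker.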